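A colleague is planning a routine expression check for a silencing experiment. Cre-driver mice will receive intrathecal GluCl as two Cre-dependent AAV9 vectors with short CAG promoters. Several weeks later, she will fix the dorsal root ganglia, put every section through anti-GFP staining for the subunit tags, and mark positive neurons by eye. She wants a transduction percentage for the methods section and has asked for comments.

The most important change is to stop short of staining every section. This vector pair gives weak tag immunostaining in fixed ganglia from Nav1.8-Cre mice, even with functional channels, and she should be ready for the same. Judging borderline cells by eye could leave her with an unreliable percentage and no spare tissue.

She should hold adjacent sections RNase-free and stain only a few, alongside uninjected controls. After identical imaging, a plot of intensity per neuron should show a distinct positive group, a remainder resembling the controls, and little sensitivity to the cutoff. Failure would not reveal whether the protein is scarce or merely hard to detect, which is still an open question.

Her fallback is RNAscope with the eGFP probe, scoring neurons above the mean plus two standard deviations of a negative-control probe. It provides countable signal, without proof of being more accurate, and measures mRNA for either subunit. Both readouts need injected Cre-negative animals to measure leak. I recommend keeping the antibody if the pilot separates clearly, and reporting the RNAscope percentage otherwise.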